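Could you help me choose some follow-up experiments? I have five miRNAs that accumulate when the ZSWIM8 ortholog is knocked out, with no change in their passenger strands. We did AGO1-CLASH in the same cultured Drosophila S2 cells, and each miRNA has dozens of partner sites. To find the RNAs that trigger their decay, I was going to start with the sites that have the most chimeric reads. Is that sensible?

Sort each miRNA's sites by chimera count and test the top few, as you planned. Counts can bury triggers in mammalian data, where it is better to filter on conserved pairing and rank by the binding energy of the miRNA's 3′ region. Your libraries come from cultured fly cells, however, where triggers are often the most abundant chimeras. Strict pairing filters could even discard a fly trigger that needs little 3′ pairing. Findings vary among labs, so check your picks by deleting each site and seeing whether the miRNA rises without its passenger strand.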